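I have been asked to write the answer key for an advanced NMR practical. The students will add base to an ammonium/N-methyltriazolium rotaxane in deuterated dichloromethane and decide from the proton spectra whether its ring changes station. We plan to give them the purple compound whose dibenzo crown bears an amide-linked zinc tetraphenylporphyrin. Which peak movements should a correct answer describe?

I can't copy "the methyl moves upfield" from a key for plain crowns. This porphyrin crown makes it move downfield with base, by around half a ppm. That neither signals a broken switch nor proves that the molecule folds.

Students need the signals that still behave normally, even if their reading of ring position lacks an independent cross-check. The triazolium C–H and the CH₂ next to it go downfield, while the CH₂ groups beside the ammonium go upfield. I'll give full marks for placing the ring on the triazolium from those three.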